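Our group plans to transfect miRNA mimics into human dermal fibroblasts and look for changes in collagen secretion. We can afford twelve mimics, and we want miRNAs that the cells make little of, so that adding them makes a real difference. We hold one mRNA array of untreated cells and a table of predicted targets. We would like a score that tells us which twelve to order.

A transcript's level arises from the balance of synthesis and decay. In a simple model, it equals s/(d + k), where s is synthesis, d is the basal decay rate and k is the extra decay caused by a miRNA. Therefore:

log expression = log(s/d) − log(1 + k/d).

Averaging over a family's targets and subtracting the background gives:

target shift = baseline difference − repression.

Repression can grow as the miRNA becomes abundant, but it cannot fall below zero. Once it is negligible, further scarcity changes almost nothing, and what separates families is mostly their genes' baselines. If many unshifted families are already near that floor, choosing the twelve most positive shifts mainly selects unusual genes.

The model is only a plausible explanation, but it fits how these profiles behave. Raised sets tend to have long, GC-poor 3′UTRs, and their miRNAs are not detectably scarcer than those of unshifted sets. The procedure follows from this.

1. Because silent genes cannot show repression, keep present genes or, lacking calls, those above the median signal.
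2. Because seeds determine targeting, group conserved TargetScan predictions by seed family. Require more than 50 expressed targets to reduce noise.
3. To compare similar genes, make all expressed predicted targets the background.
4. Because only downward shifts are informative, apply one-sided Wilcoxon rank sum and Welch tests for lower log expression.
5. Compute R = (targets below the background median)/(targets above it).
6. Flag families supported by at least two measures, using p < 0.1 for the tests and a similar number of the largest R values.
7. Check the flags using random target sets and another fibroblast profile.

Set flagged families aside as possibly active already. Choose among the remainder by relevance to collagen, giving raised families no priority. Since abundant miRNAs can escape this modest screen, confirm low levels by RT-PCR before ordering.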